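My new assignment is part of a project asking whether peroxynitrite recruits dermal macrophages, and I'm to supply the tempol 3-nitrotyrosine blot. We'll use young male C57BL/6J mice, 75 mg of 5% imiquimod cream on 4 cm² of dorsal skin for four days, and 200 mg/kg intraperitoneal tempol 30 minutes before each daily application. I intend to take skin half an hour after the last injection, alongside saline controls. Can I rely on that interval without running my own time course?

Yes, I can. Our mice, cream schedule, dose, route and tissue are the very conditions in which tempol is known to lower this signal within 30 minutes. By 24 hours it is back to the diseased level, despite the reduced macrophage influx that daily dosing brings. Waiting until the next day is what would risk losing the result.

My effort should go into keeping the clock. I'll write an injection time and a collection time for each mouse, leaving enough room between animals to finish a dissection. Saline and tempol mice will alternate, with equal time since their last cream, and the skin will go directly into liquid nitrogen. I'll quantify whole lanes against GAPDH.

For the larger project, wording matters. Less peroxynitrite-driven nitration is only a possible explanation of the dip, so my panel won't prove that peroxynitrite recruits the cells. I'll go ahead without a pilot and report any fall as reduced 3-nitrotyrosine blot signal 30 minutes after tempol, next to the macrophage counts.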